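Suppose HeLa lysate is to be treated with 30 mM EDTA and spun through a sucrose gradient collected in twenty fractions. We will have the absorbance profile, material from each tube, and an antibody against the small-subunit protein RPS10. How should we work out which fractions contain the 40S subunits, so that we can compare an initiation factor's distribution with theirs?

A band records where a protein sedimented. It therefore locates a subunit only if the two stayed together during the spin. After this treatment they do not: RPS10 lies near the top, undetectable in the 40S peak. The 18S rRNA, however, is the subunit's scaffold, so intact 18S identifies the particle itself. It follows that we should extract RNA and protein from all twenty fractions, map 18S, and admit a protein marker only if its profile agrees. We then compare the initiation factor with the 18S peak.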